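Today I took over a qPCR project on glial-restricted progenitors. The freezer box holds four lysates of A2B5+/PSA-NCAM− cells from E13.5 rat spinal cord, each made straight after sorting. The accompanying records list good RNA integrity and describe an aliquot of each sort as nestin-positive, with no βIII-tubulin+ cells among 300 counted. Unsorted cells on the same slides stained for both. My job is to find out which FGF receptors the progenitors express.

Can I treat these lysates as progenitor RNA? I would hesitate if they came from E15 dorsal telencephalon, where most cells with this surface phenotype are postmitotic neurons. Sorting harder does nothing there, and clearing them takes about a week in bFGF medium on fibronectin/laminin, with two passages.

My samples are from spinal cord, however, and every sort has already been checked for neurons. Zero in 300 places contamination under roughly 1% with 95% confidence, while the unsorted cells show that the antibody worked. Selective culture would have essentially nothing to remove, and a week in bFGF might change the very receptors I am measuring.

I will use the lysates as they are. I will reverse-transcribe equal amounts of RNA, check primer efficiencies and run the receptor assays in technical triplicate, including no-template and no-reverse-transcriptase controls. After normalizing to stable reference genes, I will summarize across the four preparations and report the values as expression in freshly isolated spinal cord progenitors.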